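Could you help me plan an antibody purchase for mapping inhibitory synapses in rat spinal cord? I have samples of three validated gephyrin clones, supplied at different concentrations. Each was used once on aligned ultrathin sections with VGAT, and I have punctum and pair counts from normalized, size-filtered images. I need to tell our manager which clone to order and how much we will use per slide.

Pick the clone first. Divide gephyrin–VGAT pairs by total gephyrin puncta and favor the highest fraction. Unequal concentrations should matter little, since dilution tends to remove paired and unpaired puncta proportionately.

For that same reason, fraction is a poor guide to how much to use. Titrate the winner across about a hundredfold range, calculate pairs per tissue volume, and budget for the lowest concentration that maintains this density. The weakest stain might miss half or most synapses without looking less specific.

Evidence is slim and cortical, so verify during titration that your fraction stays steady.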